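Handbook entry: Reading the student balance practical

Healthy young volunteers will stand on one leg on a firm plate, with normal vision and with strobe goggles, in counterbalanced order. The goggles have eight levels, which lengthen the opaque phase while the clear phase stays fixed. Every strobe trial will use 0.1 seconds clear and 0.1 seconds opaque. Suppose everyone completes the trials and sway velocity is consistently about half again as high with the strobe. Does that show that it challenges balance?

1. Check whether strobe levels are being ranked. Lengthening the opaque phase also slows the flicker, and a higher level can fail to add sway. This practical uses one timing throughout, so no ranking is involved.
2. Calculate each volunteer's percent change from normal vision, because that is the intended comparison. A rise of roughly half is expected.
3. Record 50% occlusion at 5 Hz, so that others can reproduce the condition.
4. Accept the usual reading, since one fixed setting is a sound challenge. Conclude that the strobe made balancing harder.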